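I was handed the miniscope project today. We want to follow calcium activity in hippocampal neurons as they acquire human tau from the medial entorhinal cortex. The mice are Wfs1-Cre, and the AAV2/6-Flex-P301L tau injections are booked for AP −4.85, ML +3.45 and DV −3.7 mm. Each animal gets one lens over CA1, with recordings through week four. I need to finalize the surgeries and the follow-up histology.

My lens and my injection need to target the same subfield. The genotype suggests CA1, but from DV −3.7 I should expect mainly dentate tau and weaker CA1 labeling. I could spend weeks recording away from most recipient cells. I will switch to DV −3.3 for CA1-selective spread.

Because the depth evidence is sparse, I will first try both sites with a Cre-dependent reporter, co-stain Wfs1 and reelin, and compare axons in CA1 stratum lacunosum and the dentate molecular layer.

After recording, a colleague blind to hippocampal results will map injection centers and ventral edges. I won't combine dorsal and ventral cases.

I also need sagittal sections spanning about 0.9 to 3.2 mm lateral. A soma counts if its human tau signal reaches twice that of negative neighbors in the image. Counts per area in CA1 minus those in the dentate should come out positive.

To support transfer, I will check that one-week tau is largely entorhinal and probe for transgene RNA in situ, since CA1 itself expresses Wfs1.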